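Samples often respond weakly because their outer layers keep a treatment out. In protein analysis, brief acid exposure kills *Staphylococcus aureus* yet gives far fewer peptide identifications than mechanical disruption does. Its sturdy wall possibly remains partly unopened, although the method serves other bacteria well.

In enzyme screening, living yeast can leave no detectable product from the herbicide nicosulfuron despite containing an enzyme that oxidizes it. Isolated membranes reveal the activity, so uptake is probably at fault. Both results improve once the cells are physically opened.

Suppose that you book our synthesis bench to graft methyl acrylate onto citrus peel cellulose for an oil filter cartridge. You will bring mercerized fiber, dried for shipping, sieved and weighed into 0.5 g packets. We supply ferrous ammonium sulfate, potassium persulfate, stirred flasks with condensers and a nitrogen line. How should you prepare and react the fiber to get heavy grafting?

Your material also has an interior that solutions must enter, and any part that they miss will register as inert. Drying probably closes the pores, making the fiber its own cell wall, with monomer left outside like the herbicide. Straight from the packet, expect a few percent grafting, which is easily misread as oxygen inhibition.

You need not break anything here, because reswelling in water can lift grafting above 80%. Come in 24 hours early and set each portion stirring slowly in 100 mL at room temperature. Use that water for the reaction. In the hood, add equimolar iron and persulfate at 40 °C, stir for 10–15 minutes, then add distilled monomer to 0.24 mol/L. Hold at 55–65 °C for two hours, with the condenser fitted and the nitrogen off.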